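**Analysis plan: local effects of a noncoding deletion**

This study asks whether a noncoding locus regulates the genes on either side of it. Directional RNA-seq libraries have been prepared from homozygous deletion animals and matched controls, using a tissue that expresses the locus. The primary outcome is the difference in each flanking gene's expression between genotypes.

Interpretation of this outcome will await a review of strand-separated, uniquely mapped coverage spanning both flanking genes in each genotype. Counts alone cannot distinguish lost regulation from invading transcripts whose terminators were deleted. We will identify all control transcripts, annotated or otherwise, that start in retained DNA and end in deleted DNA, and determine whether their mutant signal reaches a neighbor before returning to background. Divergent genes will receive equal scrutiny. Wherever an extension arrives, we will attribute the change to the allele and record normal function as undetermined.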